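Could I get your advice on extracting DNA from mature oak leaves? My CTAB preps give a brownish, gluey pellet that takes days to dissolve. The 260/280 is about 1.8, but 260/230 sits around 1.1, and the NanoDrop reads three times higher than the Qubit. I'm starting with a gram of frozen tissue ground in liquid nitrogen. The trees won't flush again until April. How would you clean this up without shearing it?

The glue is almost certainly polysaccharide and the brown is oxidised polyphenols. Your best fix is a sorbitol wash before lysis, which works on mature leaves, so you needn't wait for April.

- Use 200 to 300 mg of tissue per 10 mL of buffer, since overloading worsens both problems.
- Suspend the frozen powder in cold 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40 and fresh 1% mercaptoethanol. Spin at 3,000 to 5,000 g for five minutes, repeating until the supernatant is no longer viscous or brown.
- Lyse in 3% CTAB with 1.4 M NaCl, 2% PVP and 1% mercaptoethanol at 60 °C for 30 to 60 minutes. Treat with RNase A, since RNA may be inflating the NanoDrop reading.
- Extract twice with chloroform:isoamyl alcohol, add half a volume of 5 M NaCl, and precipitate with two volumes of ethanol. Spool the DNA promptly, leaving the gel behind, and wash in 70% ethanol.

Use wide-bore tips, mix by inversion and don't overdry. Aim for a 260/230 near 2 and a NanoDrop reading within 1.5 times the Qubit.

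High-salt reprecipitation may rescue existing preps, but oxidised phenolics bind stubbornly, so restart if they stay brown. If fresh preps still fail, isolate nuclei first or finish on a Qiagen Genomic-tip.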